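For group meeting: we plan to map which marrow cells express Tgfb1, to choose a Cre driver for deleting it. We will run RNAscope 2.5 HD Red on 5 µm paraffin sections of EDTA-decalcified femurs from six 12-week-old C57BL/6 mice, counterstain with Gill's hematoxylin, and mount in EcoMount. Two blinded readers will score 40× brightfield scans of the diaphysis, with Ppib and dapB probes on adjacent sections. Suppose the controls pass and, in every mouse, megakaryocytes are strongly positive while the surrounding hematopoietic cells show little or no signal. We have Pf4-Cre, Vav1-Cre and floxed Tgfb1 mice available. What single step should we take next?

The pattern seems to point to Pf4-Cre, but that choice rests on the surrounding cells really being negative, and a cross will cost us months. Megakaryocytes are huge and polyploid, with broad pale cytoplasm in which red dots stand out. Their neighbours are small, crowded and mostly nucleus. Many leukocytes express Tgfb1, and they outnumber megakaryocytes by hundreds to one, so a few transcripts apiece could add up to a major source.

Could processing have destroyed their RNA? EDTA is gentle, and passing Ppib argues against general degradation, while clean dapB argues against endogenous phosphatase or sticky megakaryocytes. However, seeing a fairly abundant housekeeping transcript does not show that we would notice sparse dots. Gill's hematoxylin turns packed marrow dark blue-purple, and small red deposits over those nuclei can disappear in a brightfield scan. Six mice and two blinded readers would all reproduce that same bias.

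Could we let the genetics decide? Vav1-Cre deletes throughout the blood lineages, including megakaryocytes, and Pf4-Cre has some activity in other leukocytes. Comparing them could eventually be informative, but it is a slow way to discover whether we overlooked signal. Sorting cells for qPCR would be quicker, though it needs fresh animals and loses the spatial map.

Our slides may already hold the answer. The kit's Fast Red precipitate is also fluorescent, and it is preserved in EcoMount. In a Texas Red or Cy3 channel, dots that have little colour contrast against hematoxylin can appear bright on a dark field. Widespread puncta in small cells would favour Vav1-Cre for removing hematopoietic Tgfb1, whereas continued absence would support Pf4-Cre.

Our next step is to reimage the existing Tgfb1 slides by fluorescence and count dots in the small cells before choosing a driver, using the adjacent dapB sections at identical settings to account for marrow autofluorescence. Masking is a substantial risk rather than an established fact, but we are confident that it justifies an afternoon at the microscope.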